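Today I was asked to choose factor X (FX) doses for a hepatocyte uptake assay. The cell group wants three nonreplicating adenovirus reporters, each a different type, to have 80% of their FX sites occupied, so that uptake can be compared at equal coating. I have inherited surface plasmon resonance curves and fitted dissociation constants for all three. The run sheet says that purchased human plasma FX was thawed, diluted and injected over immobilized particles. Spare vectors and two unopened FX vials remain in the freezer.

The FX came from plasma and went onto the chips without a protease inhibitor. It could have carried active factor Xa, which interferes with measurements on certain adenovirus types only. Using one vial therefore does not make these constants comparable. Since 80% occupancy requires free FX at four times KD, any error passes straight into my doses and could masquerade as an uptake difference.

I cannot apply a correction. This problem is known from practical reports, with no established size or direction, and capsid cleavage is only a suspected mechanism. I need new measurements.

1. Above all, I will inactivate Xa in the FX for every vector, using GGACK at 125 µM final for 30 minutes on ice. It reacts irreversibly at the active site and spares the hexon-binding Gla domain.
2. I will dialyze FX and particles separately at 4°C against pH 7.4 buffer containing 10 mM HEPES, 150 mM NaCl, 1 mM CaCl₂ and 0.5 mM MgCl₂, removing leftover GGACK.
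3. I will check for residual Xa chromogenically and quantify FX, taking an A280 of 1.16 over 1 cm as 17 µM.
4. My running buffer will be fresh dialysis buffer with 0.1% BSA and 0.05% polysorbate 20.
5. I will load new surfaces as sparsely as practical, within about 300–5,000 response units, because the old ones may be damaged. Separate fresh surfaces will receive mock-treated FX to reveal any artifact.
6. I will bracket each pilot KD with at least four concentrations, duplicate one, and inject at 50 µL/min, lengthening one dissociation for tight binders.
7. Regeneration will take two minutes with 3 mM EDTA substituted for calcium and magnesium, followed by a minute in running buffer.
8. I will fit reference- and blank-subtracted curves globally to a 1:1 model, obtaining KD = koff/kon.

Only vectors with acceptable fits get a dose, calculated as total FX = 4 × KD + 0.8 × the binding-site concentration.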